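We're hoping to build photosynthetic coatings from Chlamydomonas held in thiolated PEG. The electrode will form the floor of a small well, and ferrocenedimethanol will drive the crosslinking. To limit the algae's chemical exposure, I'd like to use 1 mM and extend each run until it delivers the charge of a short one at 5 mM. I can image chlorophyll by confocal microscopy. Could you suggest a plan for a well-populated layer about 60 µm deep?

Choose the concentration by looking at rinsed coatings, because equal charge does not guarantee equal loading. With live E. coli, the cell-laden layer barely grows at 0.5–1 mM in runs of up to two minutes, although charge keeps passing. Trapping is weak at 2 mM and strong at 5 mM. Algae are also trapped at 5 mM, but whether they share the failure at low concentration is an open question that you will need to test.

1. Prepare a reference containing your algae, 5 mM mediator and 50 mg/mL 4-arm thiolated PEG in phosphate buffer at pH 7.4. Use indium tin oxide at +0.8 V. This recipe works, though it is not a proven optimum.
2. Prepare the same mixture with 1 mM mediator. Keep the algae in it, since a cell-free gel cannot tell you how deposition goes in their presence.
3. In both, include 0.1% of the PEG with a fluorescent label that you can separate from chlorophyll. Otherwise, gel without algae in it will be invisible.
4. Use one fixed delay between filling the well and applying the potential. Cells sink toward your electrode, and a 30-minute wait can increase trapped-cell signal severalfold or more with little change in thickness.
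5. Deposit the reference, note its charge, and run the 1 mM mixture to that value.
6. Rinse both coatings and collect stacks with identical settings. Compare gel thickness and trapped chlorophyll signal.
7. Adjust depth with time only once the concentration is adequate. At 5 mM, roughly 60 µm in 60 s is the starting expectation to confirm with your algae. Growth tails off, and layers rarely top 100 µm.

If 1 mM equals the reference in both depth and algal signal, keep it. If it is much worse, don't rely on higher voltage or a far longer run. Raise the mediator, using 5 mM until a lower value passes the same comparison.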